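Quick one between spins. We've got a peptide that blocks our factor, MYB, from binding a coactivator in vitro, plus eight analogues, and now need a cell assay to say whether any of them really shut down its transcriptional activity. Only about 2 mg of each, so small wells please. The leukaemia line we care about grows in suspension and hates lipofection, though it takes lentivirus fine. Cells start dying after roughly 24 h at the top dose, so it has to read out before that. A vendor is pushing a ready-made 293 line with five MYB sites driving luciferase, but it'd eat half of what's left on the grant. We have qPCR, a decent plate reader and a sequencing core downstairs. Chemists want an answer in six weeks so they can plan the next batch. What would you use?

I'd run qPCR on endogenous MYB targets in your leukaemia line and skip the 293 cells, which lack the relevant context.

Treat about 50,000 cells in 100 µl in 96-well plates for 6 hours, with four doses in triplicate, vehicle and a scrambled peptide. That should use under 0.5 mg each for a typical peptide up to 30 µM. Pilot the parent first, measuring MYC, BCL2 and, if myeloid, GFI1, plus two reference genes and viability. Use lentiviral MYB knockdown to confirm the targets respond.

Send the best two for RNA-seq by week three and compare with knockdown, since MYC also falls with general stress. If nothing moves, check uptake with a labelled peptide before rejecting the series. A lentiviral reporter is only worthwhile for larger future batches.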